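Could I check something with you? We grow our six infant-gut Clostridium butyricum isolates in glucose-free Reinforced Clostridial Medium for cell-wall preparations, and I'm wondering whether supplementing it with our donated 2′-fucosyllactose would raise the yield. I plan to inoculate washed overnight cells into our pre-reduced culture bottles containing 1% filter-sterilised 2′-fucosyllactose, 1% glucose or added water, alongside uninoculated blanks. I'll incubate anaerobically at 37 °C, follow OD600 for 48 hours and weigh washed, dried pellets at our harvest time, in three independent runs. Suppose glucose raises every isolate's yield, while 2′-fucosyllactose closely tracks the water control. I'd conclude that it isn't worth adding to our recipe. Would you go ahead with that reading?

It helps to compare what the supplement offers with what the medium already supplies. At 10 g/L, 2′-fucosyllactose is about 20 mM, against about 56 mM for glucose. Its lactose portion alone would provide roughly 40 mM of hexose if the cells could reach it, so useful fermentation should give a sizeable fraction of the glucose response.

The basal medium supports some growth through peptides, yeast extract and, in the usual recipe, about 1 g/L of starch. That could hide a benefit if the cultures were already limited by acid or another nutrient. However, glucose raising every isolate's yield would show that there is room to respond to extra carbohydrate.

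Slow induction is possible, but 48 hours is long for an organism that can double in roughly an hour, and a benefit appearing after your harvest time would not help your preparations. Filter sterilisation avoids heat damage to the sugar, and washing limits carryover from the inoculum. Residual lactose in the donated material would tend to create a false benefit, so it would not explain a null result. An inhibitory contaminant would have to cancel the benefit almost exactly in all six isolates, which seems unlikely.

Storage polysaccharide, sporulation and lysis can all distort optical density, but you also have the full curves and washed dry weights at harvest. These isolates might still use fragments released by other gut bacteria, but that has no bearing on a pure-culture recipe.

Yes, I would go ahead as planned and accept that reading. If glucose raises the yield while 2′-fucosyllactose tracks water, I am confident there is little risk of missing a worthwhile gain for these six isolates in this medium at your harvest time.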